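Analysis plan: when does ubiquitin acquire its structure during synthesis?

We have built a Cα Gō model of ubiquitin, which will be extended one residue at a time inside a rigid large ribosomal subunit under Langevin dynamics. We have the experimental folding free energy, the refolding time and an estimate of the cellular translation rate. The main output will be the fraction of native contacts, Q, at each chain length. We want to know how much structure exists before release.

The key choice is the interval between additions. A short interval looks harmless, since hurrying should only leave less time to fold. However, the chain must also diffuse outward to make room. Residues arriving too quickly appear to crowd together and inflate Q, even in a protein that would otherwise fold only after release.

1. We will fit the contact energy to the experimental folding free energy. We will not raise it to hasten folding, because that can trap partly folded chains in the tunnel.

2. We will calculate a starting interval as real time per residue × (simulated refolding time / experimental refolding time).

3. We will time how long released chains take to leave the tunnel. As a rough guide, intervals far below this time will be considered suspect.

4. The deciding test will compare our interval with one ten times longer, using 40 independent trajectories each. We will plot mean Q at every length, with standard errors across trajectories. If the profiles disagree, we will take the longer interval and test again. Production will use the shortest interval that matches its slower reference. Any later speedup must pass the same test, since one tenfold step can introduce bias.

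5. If the faster runs show higher Q, we will slow down and investigate. Crowding predicts more residues inside the tunnel at equal length, loss of the extra contacts when growth pauses, and no excess without the ribosome.

6. If Q stays low, we will prepare partly folded chains in the tunnel with stronger contacts, then restore the fitted energy. Rapid melting will indicate that structure is unstable there, rather than short of time to form.

Evidence for this bias is limited, and crowding is an inferred explanation. The threshold probably varies with friction and tunnel shape, so our own comparison will set the interval.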